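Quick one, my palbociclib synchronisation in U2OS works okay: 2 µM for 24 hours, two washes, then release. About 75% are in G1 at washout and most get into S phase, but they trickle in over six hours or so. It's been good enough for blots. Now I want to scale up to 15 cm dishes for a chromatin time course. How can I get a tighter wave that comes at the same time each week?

I'd lower the palbociclib first. At 2 µM, drug lingering in the cells after washout probably causes much of the trickle. Try 0.2, 0.5 and 1 µM for 24 hours, and take the lowest dose that still gives about your current G1 fraction. Avoid longer treatment, which worsens recovery.

Wash three or four times with 20 mL of warm medium per 15 cm dish, leaving one wash on for five minutes in the incubator, then release into warm, equilibrated complete medium. Stagger the dishes so each gets identical handling.

For weekly consistency, seed a counted number at the same time, aiming for about 50% confluence at release. Stick to one serum lot, a narrow passage range and single-use drug aliquots. Pilot the best dose in the big dishes, with 20-minute EdU pulses every two hours from 2 to 14 hours, and save a little of each real harvest for flow.

U2OS arrest imperfectly with palbociclib, so some spread will remain. If you need sharper S entry, release into 2 mM thymidine for 14 to 16 hours, then wash that out, or use a double thymidine block. Both cause replication stress, so stay with palbociclib alone if you're studying origin licensing or damage signalling.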